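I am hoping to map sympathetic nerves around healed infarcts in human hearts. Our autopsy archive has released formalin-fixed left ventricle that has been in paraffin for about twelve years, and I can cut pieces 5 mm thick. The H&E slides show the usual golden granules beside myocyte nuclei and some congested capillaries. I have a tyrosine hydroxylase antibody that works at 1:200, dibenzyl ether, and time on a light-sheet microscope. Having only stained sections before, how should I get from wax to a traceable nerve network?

The most important change from section work is to quench pigment with copper before the antibodies go in. Those granules are probably lipofuscin, which, like blood, can mimic labeling even after bleaching. Sections tolerate copper after staining, but in cleared blocks that sequence dims the label along with the pigment. Copper probably affects the bound fluorophores, though this is unproven, and you cannot rely on washing to bring them back.

Shake gently throughout, at room temperature unless I give another.

1. Remove the wax and rehydrate. Take the pieces through graded tetrahydrofuran (THF), leave them overnight in 2:1 dichloromethane:THF, and rehydrate again. Alcohols can leave pieces this large opaque.
2. Bleach in the dark at 4°C for 20 hours, using 28% hydrogen peroxide with 4% THF. Wash in two changes of PBS, an hour each.
3. Soak for three hours, protected from light, in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. The pigment will stay dim through the coming weeks.
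4. Repeat the two PBS washes, then wash overnight.
5. Only if your antibody proves weak in a pilot, use 10–30% formic acid for three hours and wash it out.
6. Permeabilize, block, and immunolabel at 37°C. Build up to 1:200 over two weeks with four 1:800 additions at half-week intervals, which helps prevent a bright rim around a dark core. Staining may need up to four weeks.
7. Finish by washing, dehydrating in THF, delipidating with dichloromethane, and clearing in dibenzyl ether.

Try this on spare ventricle first, since the ordering rests on qualitative evidence and has had mixed results elsewhere. Prepare neighboring pieces with and without copper, including no-primary controls, and keep the microscope settings fixed. At both the edge and the middle, record background and nerve intensity above background. You want the first to fall and the second to hold.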